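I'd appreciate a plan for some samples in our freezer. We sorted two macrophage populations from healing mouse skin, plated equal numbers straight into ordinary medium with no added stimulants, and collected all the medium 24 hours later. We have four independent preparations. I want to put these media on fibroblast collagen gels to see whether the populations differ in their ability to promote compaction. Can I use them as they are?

Yes, you can apply them directly. Trouble arises when macrophages are polarised with added agents and the medium is replaced to remove those agents. Early cytokines leave with it, and populations can then appear equivalent. Your cells received no stimulants, and you kept everything from plating onwards. There is no discarded culture interval to reconstruct and no polarising agent to separate from the secretions.

Thaw the samples, spin out any debris and dilute them all by the same amount. Cast gels with equal fibroblast numbers, let them set and record their starting areas. Treat replicate gels with each population's medium, and include plain medium as a control. Use the same final serum concentration throughout, preferably a low one, because serum promotes compaction.

Take pictures daily for three days and express compaction as 100 × (1 − area/initial area). Average the replicate gels, then compare the populations in pairs across your four preparations. The result will describe what these cells released during their first day in culture.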